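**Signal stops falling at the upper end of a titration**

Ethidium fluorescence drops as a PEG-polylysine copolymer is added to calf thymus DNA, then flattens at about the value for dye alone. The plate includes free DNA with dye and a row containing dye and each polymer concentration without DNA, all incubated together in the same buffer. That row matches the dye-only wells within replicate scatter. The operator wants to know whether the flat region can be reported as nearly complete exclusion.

Yes, it can, using the ordinary dye-only subtraction. Such a plateau misleads when the polymer itself quenches ethidium, lowering the real background and masking signal from accessible DNA. Here, polymer without DNA leaves the dye reading unchanged at every concentration, so the usual background is valid.

Calculate 100 × (sample − dye alone)/(free DNA − dye alone) and report it as relative dye accessibility. Values near zero indicate nearly complete exclusion, and the plate does not need repeating. Follow up with the usual gel retardation check of binding.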